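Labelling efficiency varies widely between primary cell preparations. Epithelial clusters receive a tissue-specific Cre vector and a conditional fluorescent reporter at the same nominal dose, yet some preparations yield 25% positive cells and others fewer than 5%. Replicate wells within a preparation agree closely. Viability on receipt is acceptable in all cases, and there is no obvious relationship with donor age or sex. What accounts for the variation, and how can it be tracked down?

The likeliest cause is the differentiation state of the cells when the vector arrives. Tissue-specific promoters can fade quickly with ischaemia, transport and culture while viability stays good. Close replicates point to differences between preparations, and there are four worth considering, in this order:

- Promoter activity may have declined. Transduce on receipt, standardise the time since isolation, and delay growth factors that drive dedifferentiation.
- Delivery may vary with cluster size. Vectors mainly reach the outer cells, and needing two magnifies the difference: with independent uptake, 50% for each gives 25% labelled, whereas 20% gives 4%. Sieve or gently triturate to a consistent size.
- The real dose may differ, because clusters are hard to count. Dose by DNA content or nuclei count, wash away debris, and keep volume and serum constant.
- The proportion of target cells may vary. Stain a day 0 sample and express labelling per lineage-positive cell.

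Start with your records, plotting efficiency against ischaemia time and time to transduction, and checking whether poor runs share a vector lot or reused aliquot.

Then give the next few preparations three parallel treatments: the usual pair, a ubiquitous Cre plus reporter, and a constitutive fluorescent vector alone. Photograph the clusters and save samples for lineage staining and qPCR of the gene whose promoter drives Cre.

If both controls hold steady while specific labelling swings, the cause is promoter activity or composition. Plenty of target cells with little transcript indicates the former, and few target cells the latter. Trust RNA for promoter activity, since stored protein can outlast transcription. If all three treatments fall together, the problem is delivery. Bright rims around large unlabelled cores implicate size, while sparse surface labelling suggests low dose or poor donor susceptibility, which calls for a dose series.

Some variation will remain. It is usually tolerable for tracing, provided you confirm specificity in every preparation, normalise to its starting labelled fraction and set a minimum number of labelled cells in advance.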